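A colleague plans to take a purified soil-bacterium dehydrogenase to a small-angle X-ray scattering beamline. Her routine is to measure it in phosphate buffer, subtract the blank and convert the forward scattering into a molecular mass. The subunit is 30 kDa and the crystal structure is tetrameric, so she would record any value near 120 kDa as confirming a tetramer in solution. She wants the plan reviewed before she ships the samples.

Measure the mass of each species first, by native mass spectrometry over 0.15–40 µM and mass photometry at roughly 100 nM. Forward scattering supplies one average, which can agree with a crystal and still mislead. For unreduced FabG from E. coli DE3, both forward scattering and gel filtration suggest about four subunits, although most of the protein is hexamer. That assembly relies on a disulfide requiring Cys167, which the K12 protein lacks.

Whether her dehydrogenase does anything similar is an open question, and the place to begin is her exact sequence. She should note its cysteines and run 10 µg on SDS-PAGE with and without β-mercaptoethanol. If an upper band vanishes on reduction, she needs native masses both with and without DTT.

At the beamline, she should fit the entire curve as a mixture, allowing assemblies absent from the crystal. The crystal tetramer fits FabG's curve poorly, whereas a mainly hexameric mixture fits well. Because such fits can overlook a species, she should base the assignment on the direct masses and use scattering as support.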